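An immunologist shortening an antigenic peptide might assume that keeping its nine-residue binding core, plus two preceding residues, preserves its potency. However, T cell stimulation can drop, possibly because more distant residues steady the peptide on its presenting molecule. In general, keeping a functional element doesn't guarantee keeping its function.

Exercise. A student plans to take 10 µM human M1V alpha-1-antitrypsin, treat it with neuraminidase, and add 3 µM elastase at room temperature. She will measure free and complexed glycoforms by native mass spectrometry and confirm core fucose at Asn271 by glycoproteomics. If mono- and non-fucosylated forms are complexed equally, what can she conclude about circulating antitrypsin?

Solution. She too trims the periphery and trusts the core, although outlying parts often support an interaction. Fucose corresponds to the peptide's core, and sialic acids to its flanks, so she risks underestimating fucose.

Her result would describe only desialylated protein. Sialylated M1V does favour elastase complexes when monofucosylated, apparently through repositioned glycan tips, and neuraminidase cancels this. Finding the fucose still attached proves nothing about its effect.

Just as a shortened peptide is tested against its parent, she should assay digested and undigested aliquots at the same elastase dose, three times independently. She should compare complex-to-free ratios within resolved 146 Da pairs, and base claims about the circulating protein on the undigested aliquot.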